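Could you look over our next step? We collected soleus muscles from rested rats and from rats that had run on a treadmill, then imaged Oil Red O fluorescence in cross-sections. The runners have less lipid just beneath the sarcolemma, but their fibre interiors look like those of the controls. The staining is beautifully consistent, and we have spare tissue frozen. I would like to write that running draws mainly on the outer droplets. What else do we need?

Confirm the location first. Oil Red O shifts signal towards the fibre edge and can miss central losses, however consistent the staining. Stain fixed spare sections with BODIPY 493/503, mounting both groups together, and image within a day. Calculate percentage stained area separately for edge and interior, using uniform thresholds, and test the region-by-group interaction. The evidence for this bias is limited and comes from humans, so compare both dyes on adjacent rat sections, or use electron microscopy. Until then, report reduced peripheral staining and say that central depletion remains possible.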